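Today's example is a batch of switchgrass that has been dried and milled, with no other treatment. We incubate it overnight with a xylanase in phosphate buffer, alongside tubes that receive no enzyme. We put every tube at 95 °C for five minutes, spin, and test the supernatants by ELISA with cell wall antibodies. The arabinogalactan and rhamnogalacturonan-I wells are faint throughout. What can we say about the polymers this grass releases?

We can say very little about those two, because five minutes of heat can remove much of their soluble signal. They are probably linked to proteins that precipitate, so spinning before you boil is unlikely to save them. Your controls gave no warning because you heated them too.

Repeat the digest and end it on ice. Centrifuge and filter it cold, then freeze the liquid at −80 °C. The size of the loss is poorly established, so run no-enzyme controls both heated and unheated. Allow heat only for antibodies whose readings agree within replicate variation.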